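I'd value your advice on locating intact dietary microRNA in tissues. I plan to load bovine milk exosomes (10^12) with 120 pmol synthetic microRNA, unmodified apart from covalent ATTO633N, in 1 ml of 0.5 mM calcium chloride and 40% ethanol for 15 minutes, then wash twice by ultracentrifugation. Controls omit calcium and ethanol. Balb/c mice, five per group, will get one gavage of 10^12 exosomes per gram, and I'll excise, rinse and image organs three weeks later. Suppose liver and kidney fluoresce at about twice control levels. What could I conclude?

Let's imagine we report intact microRNA in liver and turn out to be wrong. Working backwards, our camera sees ATTO633N, whether it is attached to a whole microRNA, a nucleotide or nothing. Unmodified RNA faces nucleases in the gut, blood and tissues, and microRNAs generally turn over within hours to days. After three weeks, we should expect very little to remain intact, whereas dye-bearing breakdown products may linger, particularly in liver and kidney. Even a small retained fraction could double a low background.

Would our control notice? Without calcium and ethanol, most labelled RNA washes away, so those mice simply receive less dye. We could get the same difference with every RNA molecule destroyed. Calcium and ethanol can also precipitate RNA, which would pellet with the exosomes, so we haven't established encapsulation either.

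We could conclude only that the treated preparation leaves more fluorescence in these organs, most likely from dye-bearing remnants. To locate intact microRNA, we should sample over hours to days, use a sequence distinguishable from mouse microRNAs, and confirm full length by northern blot or small-RNA sequencing. We should also give dose-matched free dye and predigested labelled RNA, and check loading with RNase, with and without detergent.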